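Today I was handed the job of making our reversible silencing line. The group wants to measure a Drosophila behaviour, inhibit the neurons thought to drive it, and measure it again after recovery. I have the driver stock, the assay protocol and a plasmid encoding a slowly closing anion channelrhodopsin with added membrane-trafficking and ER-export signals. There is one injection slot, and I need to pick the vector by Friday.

My instinct is to take the strongest vector, but the added signals already increase surface delivery. I should need less expression than with the untagged opsin. Too much could alter behaviour in the dark, leaving me no normal state to compare with or return to. Trafficking-enhanced Aion can do that to larval nociception at 20×UAS, although 5×UAS is enough to inhibit.

So I'll use 5×UAS pUAST-attB at attP2, with no Syn21 to be cautious. That is only a starting point, since the evidence concerns one opsin in one circuit and the cause is unsettled.

What would convince me that the line is good? A drop after illumination wouldn't, because impaired animals can show one too. I first need dark-reared, retinal-fed animals to match parental and no-retinal controls. If they don't, I'll hunt for light leaks and reduce expression. If they do, I'll activate with dim light and check duration and reset in separate groups. Only a normal baseline with inadequate silencing would justify asking for a stronger line.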